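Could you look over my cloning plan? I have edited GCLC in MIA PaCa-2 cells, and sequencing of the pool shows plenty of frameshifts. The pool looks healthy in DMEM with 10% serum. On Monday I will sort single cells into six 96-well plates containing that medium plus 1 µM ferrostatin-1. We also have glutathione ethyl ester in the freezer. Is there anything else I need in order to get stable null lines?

Change the medium before Monday. GCLC-null pancreatic cancer cells die largely by apoptosis, so ferrostatin-1, although untested here, is unlikely to suffice. The ester cannot be trusted to refill their glutathione either. Your pool may look well only because wild-type neighbours support the knockouts.

1. For each 50 mL of medium, freshly dissolve 46 mg of plain reduced glutathione in water and add it with 91 µL of 55 mM β-mercaptoethanol. This gives 3 mM and 100 µM.
2. Sort into this medium and keep both additives in for good. Glutathione alone carries cells for about four days but yields almost no colonies. Feeding every two to three days is a sensible precaution.
3. Keep the small, late colonies, and verify them by sequencing and immunoblot.

Other labs report mixed results, so test your clones. Over 96 hours, compare no supplement, the pair, 10 µM vitamin E and 20 µM Q-VD-OPh, reading viability and BODIPY C11 against a ferroptosis-positive control. Add ferroptosis protection if lipid peroxides rise and vitamin E rescues.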